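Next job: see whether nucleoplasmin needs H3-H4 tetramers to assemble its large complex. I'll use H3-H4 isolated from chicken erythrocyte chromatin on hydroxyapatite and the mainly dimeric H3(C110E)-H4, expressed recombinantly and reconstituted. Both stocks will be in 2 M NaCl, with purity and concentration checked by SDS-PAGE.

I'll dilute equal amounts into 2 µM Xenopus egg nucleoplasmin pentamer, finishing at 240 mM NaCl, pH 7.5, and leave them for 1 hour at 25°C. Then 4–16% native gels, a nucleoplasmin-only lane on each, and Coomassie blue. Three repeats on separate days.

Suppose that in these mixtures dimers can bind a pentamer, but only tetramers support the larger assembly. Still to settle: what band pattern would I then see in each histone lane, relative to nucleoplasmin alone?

Migration on a native gel depends on both size and charge. Egg nucleoplasmin is acidic and heavily phosphorylated, so its pentamer runs readily towards the anode. Bound histones add mass and cancel some negative charge, slowing it, while an assembly containing more than one pentamer should be slowed much more. Free histones are positively charged and should not enter an ordinary native gel.

The histones differ in source as well as in the mutation, so natural modifications on the chicken proteins could conceivably affect binding. To mislead, they would have to determine whether the large complex forms at all. That is unlikely, because unmodified recombinant H3-H4 folds and tetramerises normally, and erythrocyte histones carry relatively little charge-altering acetylation. C110E, by contrast, places charge directly in the H3-H3 interface. Source might slightly alter affinity or mobility, but it should not create the difference between assembly states.

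Under the stated supposition, nucleoplasmin alone should give the fastest main band. The chicken H3-H4 lane should show a much slower band near the top, representing the large assembly, possibly with some smaller complexes. The H3(C110E)-H4 lane should show a modestly retarded band or short smear, representing dimers bound to single pentamers, with little or none of the large species. A faint upper band would be compatible with the mutant being only mainly dimeric. In both histone lanes, the free pentamer band should weaken according to the amount of histone added.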